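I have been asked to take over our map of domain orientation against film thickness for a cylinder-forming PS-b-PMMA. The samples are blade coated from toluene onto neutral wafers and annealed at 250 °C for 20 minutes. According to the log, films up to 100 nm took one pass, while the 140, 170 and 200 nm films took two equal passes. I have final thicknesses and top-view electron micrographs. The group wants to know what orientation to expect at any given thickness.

My first impulse is to draw one curve, but the number of passes changes along with thickness. A second blade pass can leave the first coat largely intact. On heating, each layer apparently microphase-separates before chains mix across the boundary, and the new domains slow mixing further. The resulting orientation can survive our whole anneal.

I will first measure thickness after each pass, since roughly additive values suggest that the lower coat survives.

The most useful references will be single coats of 70, 85 and 100 nm. If their cylinders stand upright, my working prediction is that the doubled films will have upright cylinders that register and fuse. I must test that, because a buried boundary is a different kind of surface, and layering can also favor horizontal cylinders.

I also need one-pass films at each full thickness. I will quench both kinds below the glass transition after about 5, 60, 300 and 1200 seconds. Differences that persist would suggest kinetic trapping.

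Top views hide the interior, so I will infiltrate the PMMA with metal oxide, remove the polymer and image cross-sections. Even if I see no seam, I will plot the two coating routes separately.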